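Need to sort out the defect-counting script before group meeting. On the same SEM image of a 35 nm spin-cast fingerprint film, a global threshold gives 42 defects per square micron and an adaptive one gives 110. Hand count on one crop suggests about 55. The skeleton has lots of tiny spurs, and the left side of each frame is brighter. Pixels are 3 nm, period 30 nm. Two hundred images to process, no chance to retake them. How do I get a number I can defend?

Flatten the background, prune the spurs, and validate against hand counts. The 110 is probably inflated because each spur adds a false end and junction, while the brightness gradient makes the 42 unreliable too.

Divide each image by a heavily blurred copy (Gaussian sigma around 30 pixels), smooth with a sigma of about 1 pixel, then apply an Otsu threshold. Remove specks and holes below roughly 15 to 20 pixels in area. After skeletonizing, prune side branches shorter than about 5 to 7 pixels and merge junctions within half a period. Count ends and junctions in the same phase throughout, excluding a one-period border from both the count and the area.

Hand count about ten crops covering both sides of the frame and different samples, without seeing the script's results. Tune on half and test on the rest, checking overlays so that misses and false hits can't cancel. Don't tune to 55, since one crop containing 50 defects has about 14% counting uncertainty. If the two sides still differ systematically, use an adaptive threshold with a window of about three periods.

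Then freeze the settings and run all 200. Report each sample's mean and spread, the agreement with hand counts, and the sensitivity to pruning length. If time runs short, present the validated subset as preliminary.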